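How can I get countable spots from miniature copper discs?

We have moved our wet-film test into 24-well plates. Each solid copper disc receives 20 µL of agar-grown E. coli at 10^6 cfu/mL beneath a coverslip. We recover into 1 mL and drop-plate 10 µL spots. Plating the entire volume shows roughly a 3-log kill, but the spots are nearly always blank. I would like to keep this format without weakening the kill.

Raise the inoculum to 10^8 cfu/mL. Survivors = density × film volume × 10^(−log reduction), so expect 2,000 per disc, or 20 per spot. Although binding arithmetic suggests that crowded cells protect themselves, the kill on wet copper metal appears roughly steady between 10^5 and 10^9 cfu/mL.

Leave contact time and pre-culture alone, as they matter much more. In particular, growing the extra cells in liquid makes them harder to kill. Support for this is limited and labs disagree, so first compare three densities in parallel, using three independent cultures.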